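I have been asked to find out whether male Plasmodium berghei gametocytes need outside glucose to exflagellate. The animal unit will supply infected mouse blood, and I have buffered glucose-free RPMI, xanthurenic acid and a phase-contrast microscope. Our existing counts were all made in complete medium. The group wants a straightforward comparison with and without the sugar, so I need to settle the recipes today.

My instinct is to leave out serum, since at 10% it brings roughly 500 µM glucose. But in P. falciparum, removing it all makes exflagellation unpredictable even when glucose is ample, and I cannot interpret a blank slide beside a control that sometimes fails. For that species, 0.1% human serum gives full activity with glucose and none without, adding about 5 µM where half-maximal activity takes around 100 µM.

I will therefore start with 10 µL of serum per 10 mL, in both washes and activation medium. I cannot assume this transfers to a rodent parasite, so I will titrate from 10% through 0.1% to zero, with and without 2 g/L glucose, using at least three independent blood samples. I want a level where the glucose arm consistently matches the same blood in 10% serum with glucose. Then I can see whether withholding sugar stops it.

Blood carries glucose too, so I will wash three times, quickly and at 37°C. I will score only exflagellation centres, because starved males may still round up.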